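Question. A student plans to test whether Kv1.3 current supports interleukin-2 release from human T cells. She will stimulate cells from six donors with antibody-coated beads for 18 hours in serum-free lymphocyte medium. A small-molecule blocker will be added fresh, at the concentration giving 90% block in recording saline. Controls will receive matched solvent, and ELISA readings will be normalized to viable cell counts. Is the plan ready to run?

Model answer. The plan borrows a dose from one set of conditions and assumes that it does the same job in another. Yet equal amounts added need not give equal activity. A compound might bind to ingredients of a richer solution, break down, or be removed by cells, and the final readout would not reveal that this had happened.

Here the dose comes from saline but must work overnight in lymphocyte medium. If it weakens, interleukin-2 could stay normal in all six donors, giving a reproducible false negative. Omitting serum is no guarantee, since a channel blocker can lose much of its effect within minutes even in serum-free medium. The evidence for that is narrow and the mechanism unsettled, so for this drug it remains a suspicion.

She should settle it before using donor cells. She needs concentrations from the saline dose to several tens of times higher, each prepared in fresh saline, in assay medium incubated for 15 minutes, and in medium incubated with cells for 18 hours. She should measure their block of Kv1.3 under voltage clamp, alongside drug-free medium. If the original dose holds up, she can keep it. Otherwise, her series must reach one that still blocks strongly at 18 hours, with a second blocker and a second secreted product to check specificity. Only with block verified would unchanged release count against the current.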